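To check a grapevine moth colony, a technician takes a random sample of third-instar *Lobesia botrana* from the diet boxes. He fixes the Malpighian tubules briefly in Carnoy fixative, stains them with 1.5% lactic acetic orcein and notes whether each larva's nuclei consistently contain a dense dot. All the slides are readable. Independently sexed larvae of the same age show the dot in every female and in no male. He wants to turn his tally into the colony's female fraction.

Start with the chromosomes. Females carry a W and males do not. As tubule nuclei become polyploid, the W copies gather into a dark body, the sex chromatin.

Let p be the female fraction and s the probability that a female shows the body. Among N larvae, about N × p are female. Since males give no positives, the expected positive count is N × p × s. An observed count F therefore gives:

estimated p = F/(N × s).

Simply counting dots assumes that s is 1, so the result depends on whether females show the body at the sampled stage. In fifth-instar *L. botrana*, it becomes tiny or disappears in the highly polyploid nuclei. Then s can fall below 1, F/N runs low, and negatives must be sexed by their gonads.

This technician sampled third instars, whose oval, lower-ploidy nuclei show the body clearly, and his controls support taking s as 1. The expression reduces to:

estimated p = F/N.

He can count the negatives as males and report that fraction with its ordinary binomial uncertainty.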